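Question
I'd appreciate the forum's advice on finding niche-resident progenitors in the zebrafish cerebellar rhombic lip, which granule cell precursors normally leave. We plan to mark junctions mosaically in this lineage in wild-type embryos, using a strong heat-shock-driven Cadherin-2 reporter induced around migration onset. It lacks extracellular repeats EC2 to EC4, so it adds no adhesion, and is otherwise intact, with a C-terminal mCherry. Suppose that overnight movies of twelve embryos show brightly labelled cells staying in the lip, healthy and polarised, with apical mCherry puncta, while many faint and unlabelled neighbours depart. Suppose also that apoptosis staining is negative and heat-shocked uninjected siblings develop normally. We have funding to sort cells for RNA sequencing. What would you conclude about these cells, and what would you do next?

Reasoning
What gets scored here is whether a bright cell stays in the lip. To read that as natural residence, I need brightness to be unrelated to the cell's ability to leave. Yet brightness measures the dose of a truncated cadherin, delivered just as migration begins.

Does adding no adhesion make it inert? The protein retains its membrane anchor and cytoplasmic tail, so it should still bind catenins and compete with endogenous Cadherin-2. I know that cadherins with such extracellular deletions act as dominant negatives, and that zebrafish granule precursors need Cadherin-2 for coherent, directed migration. Bright cells staying while faint neighbours leave is the dose response I would expect from interference.

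Could the cells just be sick? Their appearance and negative apoptosis staining argue against that, but a living cell can still be unable to migrate. Heat shock alone is unlikely given the normal siblings, although those fish never made the protein and cannot vouch for it. Apical puncta show where the reporter accumulates, without showing that junctions work, and apical polarity does not establish the front-to-rear polarity needed for departure.

I can also imagine causation running the other way, with real residents dividing slowly and retaining more label. That remains possible, and the lip may well contain resident progenitors. But these movies cannot separate them from cells held there by the construct. Sequencing would not settle it either, because stalled precursors sitting in the niche could look convincingly like progenitors.

I think it most likely that the reporter is preventing these cells from leaving, though that is not yet proven. I would hold the sequencing money and repeat the movies with membrane-targeted mCherry under the same promoter and heat shock, alongside the cadherin construct, comparing departure among cells ranked by brightness soon after induction. If only the bright cadherin cells stay disproportionately, the retention is induced. If a population also persists with the neutral label, that is the one I would characterise and sort, using the neutral label.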